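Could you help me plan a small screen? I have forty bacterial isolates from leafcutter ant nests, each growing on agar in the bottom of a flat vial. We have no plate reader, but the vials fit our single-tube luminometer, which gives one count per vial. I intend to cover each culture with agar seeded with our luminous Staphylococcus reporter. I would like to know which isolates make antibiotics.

Seeded agar is the customary cover, but your luminometer pools light just as a plate reader does. An antibiotic that diffuses poorly can leave cells shining around the vial wall, and their light will hide the producer.

Suspend the reporter in nutrient broth instead, using growing cells at about 5 × 10^5 CFU/mL. After saving a copy of each isolate, add a volume equal to the agar volume to week-old cultures in triplicate. Prepare reporter-free blanks, reporter-only vials, known nonproducers and a known hydrophobic-antibiotic producer alongside them.

Keep the vials humid at 30°C and measure after one and two days. Count a hit only when light is no higher than blank mean + 4 × blank SD. Ordinary competitors can dim the reporter, so percentage inhibition is unreliable.

This approach comes from microplates, so first verify that it sorts your known strains in vials. Judge it by that, even if broth gives much less light. Confirm candidates with inhibition zones or extracts, and expect to miss weak producers.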